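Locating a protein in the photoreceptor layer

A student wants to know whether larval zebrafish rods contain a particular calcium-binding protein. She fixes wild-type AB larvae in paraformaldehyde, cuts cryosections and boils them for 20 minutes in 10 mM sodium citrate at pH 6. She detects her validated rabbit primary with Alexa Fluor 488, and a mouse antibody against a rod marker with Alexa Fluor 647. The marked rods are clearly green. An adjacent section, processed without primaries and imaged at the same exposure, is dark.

Before interpreting a channel, consider what else in the specimen could emit into it. This matters in transgenic fish, because boiling in citrate can quench GFP while leaving YFP and DsRed fluorescent. Both can also withstand lithium borohydride bleaching. In a rod YFP line, green rods could therefore owe all their brightness to the reporter, and the target would need another channel. Laboratories differ in how much survival they see, so anyone using such a line should image unstained sections before and after treatment.

These larvae, however, are wild type. They contain no fluorescent reporter, and Alexa Fluor 488 is a suitable label. The dark control also argues against autofluorescence and nonspecific binding of the secondary.

The student should proceed with the ordinary analysis. She outlines rods using the far-red marker, compares their green signal with the control at identical display settings, and confirms the pattern in several larvae. Given the validated primary, she can then report that rods contain the protein. No change of dye or quenching test is required.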